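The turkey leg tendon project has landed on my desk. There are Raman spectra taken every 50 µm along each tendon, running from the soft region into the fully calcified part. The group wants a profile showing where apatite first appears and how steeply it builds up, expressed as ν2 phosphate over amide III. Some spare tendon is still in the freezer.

Ordinarily I would integrate a fixed window, but that would show apatite even in soft tendon, because collagenous matrix has its own feature at 380–410 cm⁻¹. Treating that feature as baseline would instead shave phosphate off the calcified end.

So it needs its own curve. I'll take 375–500 cm⁻¹ after fluorescence removal, with any extra baseline tied near 374 and 500 cm⁻¹. My model for the mean spectrum will have five non-negative Gaussians: one for matrix, held within 388–397 cm⁻¹, and four for phosphate, starting around 420, 430, 450 and 460 cm⁻¹. I must keep those four from widening over the matrix feature. With centres and widths almost locked, I can then fit every position. Only the phosphate areas go into my numerator, at 1.0645 × height × full width at half maximum apiece.

Support for this approach is thin and comes from bone, so I want a check in tendon. I'll demineralise a spare piece with EDTA to see the shoulder's shape, then scale its spectrum to each amide III band to estimate what organic signal still lies under the phosphate.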